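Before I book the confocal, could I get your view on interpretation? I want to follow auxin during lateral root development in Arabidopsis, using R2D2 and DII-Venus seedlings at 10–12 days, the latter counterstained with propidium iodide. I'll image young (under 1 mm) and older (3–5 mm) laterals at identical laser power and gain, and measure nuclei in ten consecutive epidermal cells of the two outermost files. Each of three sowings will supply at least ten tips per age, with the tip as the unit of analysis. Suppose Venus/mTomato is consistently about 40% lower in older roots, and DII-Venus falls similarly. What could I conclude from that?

Both reporters read backwards, since auxin triggers DII degradation, so less Venus means more auxin input. Could older tips just express less reporter, or image more dimly? That would worry me with DII-Venus alone, but R2D2's auxin-insensitive Tomato reference uses the same promoter in the same nuclei, which largely cancels both effects. You're also imaging surface cells, and two separate lines agree across three sowings.

So I'd conclude that auxin input is higher in the tip epidermis of older laterals than of young ones. I'd report it as a 40% lower ratio, because the sensor reflects TIR1/AFB-dependent degradation and doesn't convert linearly to concentration. Go ahead and book the confocal.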